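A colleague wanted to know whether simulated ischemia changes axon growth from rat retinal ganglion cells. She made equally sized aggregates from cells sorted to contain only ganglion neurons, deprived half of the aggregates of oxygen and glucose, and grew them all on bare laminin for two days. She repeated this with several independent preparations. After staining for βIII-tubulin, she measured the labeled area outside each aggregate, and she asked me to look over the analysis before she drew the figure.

Most people would start by thresholding the tubulin image and measuring the area beyond the aggregate, and that is the right choice here.

That measurement becomes misleading when something besides neurons contributes to the label. Pieces of whole retina contain Müller cells and astrocytes, which crawl out in greater numbers after ischemia and sometimes express βIII-tubulin. With such tissue, one needs a GFAP co-stain and a count of GFAP-negative axons at a fixed distance. Her aggregates, however, contain only ganglion neurons and sit on bare laminin. There is no source of migrating glia, so the labeled outgrowth belongs to the neurons.

I recommended that she finish the analysis in the ordinary way:

1. Code the files so that treatment is hidden, and apply one rule for excluding detached or damaged aggregates to both groups.
2. Confirm that each image contains the entire halo of fibers and was acquired with the same settings.
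3. Outline the body of the aggregate, record its area, and mask it out.
4. Subtract background and apply a common threshold, looking at a few overlays to see that fine fibers are kept and debris is rejected.
5. Measure the remaining tubulin-positive area and divide it by the body area to allow for small differences in size.
6. Average the aggregates for each condition within each preparation. Compare deprived and untreated cultures as pairs, with the preparation as the replicate, and give the difference with its confidence interval.

Her figure can present this as neurite outgrowth from ganglion cells in culture. As with any area measurement, it combines the number, length, and thickness of the fibers, so the axis should be labeled as normalized outgrowth area. She needs no additional staining to answer her question, and I told her to go ahead with the images she has.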